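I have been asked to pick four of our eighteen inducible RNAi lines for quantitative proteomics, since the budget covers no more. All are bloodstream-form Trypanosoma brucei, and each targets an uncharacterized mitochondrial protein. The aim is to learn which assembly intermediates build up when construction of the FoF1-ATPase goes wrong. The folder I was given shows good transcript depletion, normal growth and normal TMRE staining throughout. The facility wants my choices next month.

Everything depends on sending lines with a real defect, and this folder cannot identify them. The enzyme has enough reserve to hide even a 90% subunit loss.

I could rank by oligomycin sensitivity, but a strong knockdown may move that EC50 only twofold, so I would largely be ranking noise. I will use carboxyatractyloside, which blocks the ADP/ATP carrier feeding the enzyme and can give shifts of tenfold or more. Support for this is thin, especially for assembly factors, so I will first try both drugs on OSCP knockdown and parental cells, with and without inducer. I need to check solubility and price, because doses may reach millimolar levels.

After about four days of induction, I will plate induced and uninduced cells together across ten threefold doses, each with drug-free wells, and read resazurin. Lines whose EC50(uninduced)/EC50(induced) exceeds parental scatter on a log scale make the shortlist.

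The biggest shift need not mean the greatest complex loss. Blue native immunoblots, carrier blots and safranin O assays will decide my final four.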